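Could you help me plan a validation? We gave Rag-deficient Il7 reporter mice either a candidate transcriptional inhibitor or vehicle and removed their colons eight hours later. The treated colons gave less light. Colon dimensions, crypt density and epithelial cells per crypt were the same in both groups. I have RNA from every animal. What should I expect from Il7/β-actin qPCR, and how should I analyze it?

Expect it to fall. The assays can diverge when producer number changes: over weeks, T-cell transfer can shrink the epithelium and dim the colon, while normalization cancels that loss and IL-7 consumption apparently lifts Il7 repression. Reports of that effect are mixed, so check cell counts in any such experiment.

Your counts are unchanged, so less light means less reporter activity per cell. Confirm that β-actin is stable, calculate ΔΔCt against vehicle, and report 2^(−ΔΔCt), treating each mouse as one replicate. A decrease would support inhibition of Il7 expression.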